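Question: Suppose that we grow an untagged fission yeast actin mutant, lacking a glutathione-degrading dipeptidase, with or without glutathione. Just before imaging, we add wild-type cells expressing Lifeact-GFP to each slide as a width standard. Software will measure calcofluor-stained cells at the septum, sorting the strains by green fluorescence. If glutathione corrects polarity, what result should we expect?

Model answer: Observer bias is little concern, because software makes the measurements.

An actin probe appears in both samples, and a probe that acts on living cells can shift the baseline for a whole experiment. To do that, it must be inside the cells whose response matters. When an actin mutant itself expresses Lifeact-GFP, its shape can be partly corrected, leaving little for a supplement to improve. Here only the wild-type standard makes the protein, which cannot reach the mutant's actin. The mutant's rescue cannot be masked by it.

Expect the treated, nongreen cells to be narrower than the untreated ones. The dipeptidase deletion should help to reveal any action of intact glutathione by slowing its breakdown, and both groups share that deletion. Proceed as planned, subtract treated from untreated mutant width for each replicate, and report the mean difference with its confidence interval.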